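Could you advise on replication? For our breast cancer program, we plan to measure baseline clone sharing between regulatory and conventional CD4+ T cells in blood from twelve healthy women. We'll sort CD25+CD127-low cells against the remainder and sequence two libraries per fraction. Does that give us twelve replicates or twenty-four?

You have twelve, provided that the fractions are what you call them. Identity here hangs on a staining rule, and such rules can gather in other populations when moved to an unfamiliar tissue. In breast tumors, CD25+CD127+ cells can resemble activated regulatory cells and share their clones, so counting them as conventional can inflate overlap.

Your samples, however, are healthy blood, where the rule was established and those cells are mostly conventional memory or activated cells. Sort your two fractions as planned. Combine the duplicate libraries, calculate one Morisita–Horn similarity per woman, and summarize those twelve values.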